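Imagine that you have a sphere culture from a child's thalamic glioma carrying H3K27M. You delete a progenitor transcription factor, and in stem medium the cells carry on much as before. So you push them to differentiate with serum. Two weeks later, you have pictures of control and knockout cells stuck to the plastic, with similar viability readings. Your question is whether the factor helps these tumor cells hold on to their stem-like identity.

You cannot answer that yet, because flattening and dying are only the opening phase. The telling event comes afterward, when control survivors may form floating spheres again and knockouts may form none. So hold the cultures in serum for at least four to five weeks, saving the floating cells at every feed, and then count the spheres. Some lines never rebound, so confirm that your controls do. And analyze the spheres apart from the monolayer. Why? Controls that stay attached can turn the factor off, which makes them look just like your knockouts.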